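A biochemist would naturally assume that a protective reductant leaves a transport assay alone. But millimolar TCEP can silence a succinate transporter, probably because it loosely resembles the substrate and outnumbers it thousands of times. A helper that is abundant enough can become a participant.

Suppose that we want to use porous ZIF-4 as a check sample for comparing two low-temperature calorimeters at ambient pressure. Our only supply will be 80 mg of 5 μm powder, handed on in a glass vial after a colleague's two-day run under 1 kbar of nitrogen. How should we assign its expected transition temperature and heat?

| Role | Transport assay | Check sample |
|---|---|---|
| Abundant helper | TCEP | Nitrogen |
| Likely point of entry | Substrate site | Pores |
| False verdict | Dead protein | Faulty calorimeters |

The match has a limit: TCEP can simply be omitted, whereas this powder carries its history with it. Hours in nitrogen, far below collapse thresholds, raise its transition by roughly 50 K, probably through trapped gas. Much of it stops transforming, partly by becoming a dense polymorph, so published heats will be far too large.

Assign values as you would for an unknown. On an independently calibrated instrument, scan broadly for a small peak around 190 K. Quantify the phases by diffraction above and below it, but use heat per total mass to predict instrument readings. Recheck before each use, since the signal can fall further with storage and repeated runs.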